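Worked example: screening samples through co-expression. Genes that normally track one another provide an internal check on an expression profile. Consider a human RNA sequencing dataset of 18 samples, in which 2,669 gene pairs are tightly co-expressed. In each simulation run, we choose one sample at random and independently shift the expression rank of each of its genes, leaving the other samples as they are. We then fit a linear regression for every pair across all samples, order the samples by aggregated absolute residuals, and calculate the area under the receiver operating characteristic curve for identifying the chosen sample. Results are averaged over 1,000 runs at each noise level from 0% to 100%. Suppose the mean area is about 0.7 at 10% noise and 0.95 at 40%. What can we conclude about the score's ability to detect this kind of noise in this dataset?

The score detects this noise modestly at 10% and very well at 40%. Shifting genes independently breaks the agreement between partners, so the altered sample falls farther from the regression lines. Aggregating over 2,669 pairs turns many small departures into a signal that grows with the noise.

Could having one altered sample against 17 untouched ones flatter the result? It would if we measured accuracy, since calling every sample clean would be right about 94% of the time. The area under the curve, however, is the probability that the altered sample scores above a randomly chosen untouched one, and chance is 0.5 whatever the class sizes. Having one positive makes each run variable, but averaging 1,000 runs brings the simulation error to roughly 0.01 or less.

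At 10% noise, the altered sample therefore outranks about 12 of the other 17, placing around sixth on average, which is better than chance but too low to single it out. At 40%, it outranks about 16 and typically appears first or second.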